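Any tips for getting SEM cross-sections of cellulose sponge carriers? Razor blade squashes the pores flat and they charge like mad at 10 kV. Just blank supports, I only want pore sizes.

Freeze-fracture them. Soak a strip about 3 mm thick in ethanol, notch it, immerse it in liquid nitrogen until the vigorous boiling stops, and snap it with precooled forceps. If it bends, tap a chilled razor through it. Dry thoroughly under vacuum. If it shrinks, freeze it wet with water, fracture and freeze-dry instead.

Mount on carbon tape, run silver or carbon paint up one side, and sputter on 15 to 20 nm of gold from several angles to reach the pore walls. Image at 2 to 3 kV with a small spot and fast, averaged scans. Without a coater, try low-vacuum mode at around 50 Pa.

Measure at least 100 pores across several fields, and report them as dry dimensions, since cellulose swells in water.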